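In budding yeast grown in nutrient-sufficient synthetic medium, defective high-affinity iron uptake can raise molybdenum (Mo) without significantly changing iron, copper, cobalt, manganese or zinc. Deleting FET3 or FTR1 raises Mo by 20–100%, and deleting the copper importer CTR1, which this uptake depends on, at least doubles it. Selecting only for low iron can therefore miss uptake mutants.

High Mo in these strains likely reflects a shortage of usable iron, but it may instead report poor respiration of any origin. Some mitochondrial, vacuolar ATPase and transcription mutants also accumulate Mo, so it only nominates candidates.

Screen for high Mo alongside low Fe or Cu. This approach has not been compared with other ways of finding new mutants.

1. Grow four cultures per strain in synthetic medium supplemented with 0.52 μM Mo, and harvest after the diauxic shift.
2. Wash cells four times each with 1 μM EDTA (pH about 8) and deionized water. Measure Mo, Fe and Cu by ICP-MS, normalizing for biomass and plate.
3. Select strains with high Mo, low Fe or low Cu relative to the collection median, at a false discovery rate of 0.05.
4. Confirm hits by iron-chelator sensitivity, iron-regulon induction and rescue with iron or copper. Test respiration on glycerol with and without those supplements. Interpret these together, because uptake mutants can respire poorly and mitochondrial defects can induce the iron regulon.

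If your strain, medium, harvest time or washes differ, first compare fet3Δ, ftr1Δ, ctr1Δ and iron-limited wild type with respiring, nutrient-sufficient wild type. Supply enough molybdate to quantify, and do not expect normal Fe and Cu in the mutants. If their Mo rises, use the marker, though this does not show why it responds. Otherwise, rely on low Fe or Cu and the confirmation tests.

The Mo-only profile is established in one screening setup: laboratory Saccharomyces cerevisiae harvested post-diauxically from synthetic medium. Even there, some iron- and copper-related deletions leave Mo statistically unchanged, so normal Mo does not clear a strain. In rich YPD medium, deleting ATX1 or AFT1 lowers iron, and deleting CTR1 can lower copper. In industrial-strain biofilms, deleting CTR1 halves copper and lowers iron by about a fifth. Neither the Mo response in those settings nor the reason for the differences is established.

Measure Fe or Cu when you need cellular content, and assay iron uptake directly in known mitochondrial or vacuolar ATPase mutants. When searching for uptake mutants, follow up high Mo even if iron looks normal.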